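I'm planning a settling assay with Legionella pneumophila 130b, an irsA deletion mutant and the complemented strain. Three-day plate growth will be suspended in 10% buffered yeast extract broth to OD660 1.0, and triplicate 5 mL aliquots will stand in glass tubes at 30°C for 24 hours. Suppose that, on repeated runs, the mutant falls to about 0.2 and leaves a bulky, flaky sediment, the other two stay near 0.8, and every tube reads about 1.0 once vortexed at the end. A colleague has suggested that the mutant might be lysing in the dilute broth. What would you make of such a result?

Turbidity in the upper part of a standing tube can fall because cells have sunk or because they have burst, and vortexing separates these possibilities. Lysis would have to destroy roughly three quarters of the mutant's remaining light scattering to explain a reading of 0.2 against 0.8. Mixing cannot rebuild burst cells, and their debris scatters much less light, so such tubes would remain far below 1.0. The return to the starting value shows that essentially all the material is still present. Regrowth is unlikely to conceal major lysis, since 10% broth at 30°C supports little growth at this density and would have to replace the loss almost exactly. Minor lysis remains possible but cannot account for the fall.

Faster settling could also reflect longer cells or lost motility, since Legionella varies in both with growth state. However, individual bacteria sink only millimetres per day as a rough estimate, too slowly to clear most of a column several centimetres tall. Filaments would sink somewhat faster and could become entangled, but a bulky, flaky sediment points to cells gathering into clumps, whereas separate cells tend to form a fine, compact deposit. A brief phase-contrast examination of unvortexed sediment would show whether filaments contribute.

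The result is best read as increased autoaggregation of the irsA mutant, producing clumps that settle and disperse again on vortexing. About 80% of its turbidity leaves suspension in 24 hours, compared with about 20% for the other strains. Restoration by complementation ties the phenotype to loss of irsA and argues against a secondary mutation or polar effect. The vortexed readings answer the colleague's objection and should be reported beside the settled ones. IrsA therefore limits aggregation under these conditions, directly or indirectly, although the assay does not identify the surface change responsible.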